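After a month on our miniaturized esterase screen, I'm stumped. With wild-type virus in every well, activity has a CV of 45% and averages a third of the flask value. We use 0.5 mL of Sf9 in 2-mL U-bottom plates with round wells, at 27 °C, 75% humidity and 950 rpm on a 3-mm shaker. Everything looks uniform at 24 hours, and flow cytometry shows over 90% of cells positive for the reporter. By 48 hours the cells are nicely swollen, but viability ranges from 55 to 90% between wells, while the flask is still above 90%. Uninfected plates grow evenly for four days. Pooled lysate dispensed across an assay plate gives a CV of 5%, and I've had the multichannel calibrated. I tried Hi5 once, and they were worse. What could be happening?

My best bet is that 950 rpm is too slow, so the cells settle once they swell and run short of oxygen. Settling speed scales with diameter squared, so mixing that suspends healthy Sf9 can fail after infection. That fits the timing, and the larger Hi5 doing worse. Your controls largely clear virus delivery and the assay.

Go to about 1,200 rpm, including for any virus amplification in these plates. The exact threshold may differ in your setup, so compare infected plates at 950, 1,200 and 1,400 rpm against a flask. At 48 hours, look for sediment immediately after stopping the shaker, and count the upper liquid before and after resuspending. A higher count afterward means settling. Choose a speed that leaves no sediment, preserves viability and keeps the seal dry.

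If suspended cells still do poorly, aeration may be marginal, since infection raises oxygen demand and round wells transfer less than square ones. Split one infected batch into 0.25, 0.35 and 0.5 mL, plus 0.5 mL at half the cell density. Include a square-well block and a flask, then compare viability and activity per cell at 48 hours. If lower fills, fewer cells and square wells all help, move to square wells with a breathable seal or sandwich cover. Start around 0.4 to 0.5 mL at 1 million cells/mL, rechecking for seal wetting and settling.

Mechanical damage is less likely, although swollen cells are fragile. Include some wells with an extra 0.1% Pluronic F-68. If that helps, keep it, but don't slow down to protect them.

Also check for uneven sealing or evaporation. Map viability by position and check final volumes. Bad edges with volume loss call for humidity above 85% or a better lid, while scattered bad wells under wet patches suggest a blocked membrane.

Assay the supernatants too. If the esterase is normally intracellular, dying cells may be leaking much of your missing activity, and harvesting at 40 to 44 hours could tighten the CV at some cost in yield. If nothing gets you below roughly 15 to 20%, fall back on 24-well blocks with 2 to 3 mL, at about 250 rpm on a 25-mm orbit.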